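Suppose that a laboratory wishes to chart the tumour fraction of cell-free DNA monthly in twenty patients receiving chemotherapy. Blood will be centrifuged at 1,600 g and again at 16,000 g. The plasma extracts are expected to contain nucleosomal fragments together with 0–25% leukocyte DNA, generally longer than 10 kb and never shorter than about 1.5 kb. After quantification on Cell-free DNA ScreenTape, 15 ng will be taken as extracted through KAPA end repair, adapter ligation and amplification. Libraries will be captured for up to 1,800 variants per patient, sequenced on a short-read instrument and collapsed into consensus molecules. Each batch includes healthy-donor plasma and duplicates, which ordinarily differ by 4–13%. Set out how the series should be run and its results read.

My first question is whether leukocyte DNA dilutes the tumour fraction. At 25% of the mass, it would turn a true 1% into 0.75%, exceeding the duplicate scatter. But that requires it to be sequenced, and nothing here shears it. Fragments above 1.5 kb amplify and cluster poorly beside 170 bp fragments, so they should scarcely enter the denominator. Nor will they exhaust the adapters: at 10 kb they offer about sixtyfold fewer ends per nanogram.

Could I run short of molecules? Fifteen nanograms is roughly 4,500 haploid genomes, or 3,400 if a quarter is long DNA. Assuming roughly 30% recovery, 1,800 variants give about two million informative molecules. That means around 200 mutant molecules at an allele fraction of 100 parts per million, with 7% counting error, or 20 at ten parts per million, with 22%. Losing a quarter of the input widens those errors by only about 15% of their size, and using ScreenTape's cell-free DNA region to set input largely avoids that.

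Chemotherapy can also release normal nucleosomal DNA, which really does lower the fraction for some days, so timing matters.

I would run the series as planned, without shearing or extra size selection, drawing blood just before dosing and keeping each patient's panel fixed. I would read mutant over total consensus molecules against the donor background, with no leukocyte correction, and report mutant copies per millilitre alongside. With ample counts, changes beyond roughly 30–40% exceed assay noise; near the detection limit, I would use counting intervals.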